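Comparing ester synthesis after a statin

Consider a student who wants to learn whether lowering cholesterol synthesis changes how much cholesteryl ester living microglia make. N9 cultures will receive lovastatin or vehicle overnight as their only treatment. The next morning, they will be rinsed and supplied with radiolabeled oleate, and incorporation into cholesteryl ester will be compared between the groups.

The ordinary oleate pulse suits this experiment. A rinse before labeling causes trouble when it removes the ACAT1 inhibitor K-604 and the aim is to time enzyme recovery. Esterification in N9 cells then rises well above control, so recovery has to be followed in lysates mixed with cholesterol-rich micelles. These cultures receive only lovastatin, which targets HMG-CoA reductase, and they have no ACAT blockade from which to rebound. Any effect of an altered cholesterol supply is part of what the student wants to see.

Rinse both groups in the same way, and add equal amounts of albumin-bound labeled oleate for a fixed period at 37°C. Stop with cold buffer, set aside a sample for protein determination, and extract the lipids. Separate them by thin-layer chromatography and count the band that runs with a cholesteryl ester standard. Subtract background, divide by protein and labeling time, and report the lovastatin rate as a percentage of the vehicle rate.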